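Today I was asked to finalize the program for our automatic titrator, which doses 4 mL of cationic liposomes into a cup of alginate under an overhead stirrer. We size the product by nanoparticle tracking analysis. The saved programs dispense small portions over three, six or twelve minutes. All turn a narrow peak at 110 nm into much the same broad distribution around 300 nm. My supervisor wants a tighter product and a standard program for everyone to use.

Most people would save the three-minute program and start increasing the alginate. But every program drops fresh positive vesicles among ones that alginate has already made negative. They probably stick together, so I may have three equally aggregated products.

After measuring the bare vesicles, I will compare replicates of our shortest program, an uninterrupted dose at 250 µL/s and a single fast injection. Dividing 4,000 µL by 250 µL/s gives 16 seconds. If the burette cannot manage that, I will use a hand syringe. Each dose goes into excess alginate under vigorous stirring, so the vesicles can change sign nearly together.

I will keep whichever repeatedly gives the smallest, narrowest distribution, and disregard dosing speed only if the injection gains nothing either. If large particles linger, I will try both weaker and stronger alginate with other settings fixed, because too little invites clumping and more may add size. I am borrowing this reasoning from another polymer, so I will check the outcome by electron microscopy before saving the program.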